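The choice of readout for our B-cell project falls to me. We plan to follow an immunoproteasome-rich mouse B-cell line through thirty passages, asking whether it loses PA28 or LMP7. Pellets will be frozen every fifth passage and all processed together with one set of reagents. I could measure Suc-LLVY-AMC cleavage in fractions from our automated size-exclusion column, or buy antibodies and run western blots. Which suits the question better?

Assay drift over so many weeks would be most people's first worry, but processing the pellets together removes it.

I am more bothered that the column method watches a shared task when we care about particular participants. As one participant dwindles, others may already be doing most of the work, or may gradually take its place. A flat record of output can then hide a thorough change in membership.

Dividing B cells constantly make new cores, and could put standard β5 wherever LMP7 runs short. They also have 19S caps to activate cores without PA28. I know that macrophage gradient activity can be almost indifferent to PA28α/β loss, although crediting the caps is still conjecture. For LMP7 loss, the literature offers less, equal and more cleavage, with no established explanation. None of that proves anything about B cells on a column, but it makes me suspect that I could certify a changing line as stable.

I will buy the antibodies and blot every sampled passage for both proteins, since normal cleavage would exclude neither loss. I will load equal amounts of unfractionated lysate beside the earliest passage, probing for LMP7 and PA28β, and noting that the latter could miss selective PA28α loss. With outcomes differing from lab to lab, the column assay needs its own test before I interpret it at all. That means replicate runs of parental, PA28-knockout and LMP7-knockout cells from this line, in our buffer. Only if their summed peaks separate beyond the scatter will I report activity as supporting evidence beside the blots.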